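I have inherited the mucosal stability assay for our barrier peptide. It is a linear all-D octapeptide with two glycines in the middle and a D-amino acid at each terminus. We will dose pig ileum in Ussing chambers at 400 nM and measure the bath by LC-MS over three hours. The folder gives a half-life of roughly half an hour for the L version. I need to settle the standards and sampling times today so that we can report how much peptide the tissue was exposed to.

My instinct is to expect most of the dose to survive. Is there any reason to distrust that here?

It can fail when an all-D peptide ends in an unblocked glycine. Glycine is achiral, so making the mirror image leaves that residue as it was, and brush-border enzymes may still remove it. For such a molecule I would allow only about twice the L half-life and look for a different main fragment. Even that factor needs checking in one's own tissue, because labs have had mixed results.

This peptide's glycines are internal, however, and both terminal residues are truly D. There is no free glycine end to trim. Doubling the half hour in the folder would have no basis, and it would crowd my samples into a period when little is likely to happen. I will use the ordinary design.

1. I will prepare standards in tissue-conditioned buffer over our routine range, 20 to 500 nM, with a quality control near the dose.

2. I will sample replicate chambers at 0, 60, 120 and 180 minutes, with a tissue-free chamber alongside to reveal sticking to the apparatus.

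3. I will quench each aliquot immediately, add internal standard, and put the calibrators through the same dilution.

4. I will divide each concentration by its time-zero value, correcting for any buffer replaced, and compare the result with the tissue-free chamber. Uptake and adsorption will need ruling out before I call any loss degradation.

5. I will report the percentage remaining and the area under the concentration curve. If the curve is nearly flat, I will say that the half-life exceeds three hours and avoid extrapolating a number.

These samples will themselves show whether the peptide is as stable as I expect. I can book the instrument for the standard run.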